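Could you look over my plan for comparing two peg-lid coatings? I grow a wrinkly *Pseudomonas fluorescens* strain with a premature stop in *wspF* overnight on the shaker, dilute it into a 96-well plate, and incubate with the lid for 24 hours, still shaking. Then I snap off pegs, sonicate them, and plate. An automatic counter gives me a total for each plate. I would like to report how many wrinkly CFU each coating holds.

Those totals may include many smooth colonies. Matrix is expensive, so variants that stop overproducing it can spread during a single overnight, and they can end up on pegs too. Allow for roughly a fifth to two fifths being smooth. That estimate rests on one allele on beads, so you need your own figure.

1. Grow at least three precultures from separate wrinkly colonies, with no further passages.
2. Break up aggregates before pipetting, since the suspended cells may be disproportionately smooth.
3. Most importantly, plate each inoculum as well as each peg harvest, and classify colonies by eye beside an equally old ancestor plate.
4. For each type, calculate CFU per peg as colonies × dilution factor × recovery volume / plated volume.
5. Report total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for every replicate.

Inspect the sonicate for clumps, which hide wrinkly cells. A rise in the smooth share from inoculum to peg then points to enrichment during the assay. Describe any coating difference as applying to the mixture you measured.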